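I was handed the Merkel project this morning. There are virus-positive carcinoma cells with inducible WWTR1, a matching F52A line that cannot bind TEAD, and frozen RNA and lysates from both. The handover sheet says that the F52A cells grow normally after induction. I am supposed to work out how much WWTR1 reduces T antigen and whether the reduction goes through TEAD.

What is my baseline? F52A is tempting, but normal growth doesn't make it inert. It can push T antigen up, which would make wild-type look more repressive than it is. I need inducible GFP in the same backbone, then fresh induced and uninduced cultures of all three lines. I'll take each line's log2 induction ratio, subtract GFP's, and report wild-type and F52A separately, testing both directions. If only wild-type falls, that supports TEAD dependence. Evidence for the F52A rise is narrow, so I'll check its size by both qPCR and blot.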